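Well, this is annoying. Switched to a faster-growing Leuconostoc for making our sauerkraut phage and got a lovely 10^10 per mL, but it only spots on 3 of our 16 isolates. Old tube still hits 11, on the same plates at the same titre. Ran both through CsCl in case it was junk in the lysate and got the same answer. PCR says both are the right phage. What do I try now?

Grow the new stock for one round on the old host and retest it. The strain that last produced a phage can shift its host range severalfold without changing its sequence. My bet is that the old strain methylates the phage DNA, protecting it from restriction enzymes in eight of your isolates, and the fast strain doesn't. CsCl wouldn't change that, and PCR wouldn't see it.

The possibilities, likeliest first, are:

1. The phage has lost its protective methylation. One cycle in the old host should restore all 11, and one cycle in the fast host should lose those eight again. The fix is to do at least the final amplification on the old host.
2. The fast strain selected a variant with narrower receptor binding. The range should then stay narrow after one cycle in the old host. Restart from the old tube and keep passages to a minimum.
3. The old tube holds two related phages that your PCR can't distinguish, and only one grows well on the fast strain. Pick about ten plaques from the old stock on the old host and compare their ranges. If they differ, purify and grow each type separately.

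For the quickest test, grow both stocks on both hosts. Adsorb for 10 to 15 minutes with your usual calcium, wash away free phage so it can't mask the result, and harvest after one burst. Filtered lysates will do. Spot tenfold dilutions of all four on both hosts and two or three of the lost isolates, alongside the old tube. Look for individual plaques, since concentrated spots can clear without productive infection.

If plating efficiency follows the last host, the effect is reversible and you have your fix, though proving methylation would mean comparing modifications in native phage DNA. If it follows the starting stock, do the plaque comparison, and sequence both stocks for mutations or contaminating prophages if that doesn't settle it.

Should the old host be too slow to live with, try the fastest of the eight lost isolates as a producer, checking the product on all 16 even if the two hosts have matching restriction-modification genes. Meanwhile, aliquot the old tube as your master stock and seed every batch from it.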